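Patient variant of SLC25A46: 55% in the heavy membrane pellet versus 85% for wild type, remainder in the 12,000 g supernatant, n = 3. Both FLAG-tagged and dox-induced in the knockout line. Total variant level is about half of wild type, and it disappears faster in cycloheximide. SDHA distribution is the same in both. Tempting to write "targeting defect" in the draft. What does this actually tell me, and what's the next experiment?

It tells you that the variant is less stable and that a smaller share sediments with mitochondria, but I wouldn't write "targeting defect" yet. Set total wild type to 100 and you have 85 units in the pellet and 15 in the supernatant, against roughly 28 and 22 for the variant. The main change is therefore a threefold loss from the pellet, with little gain elsewhere. The matching SDHA argues against a general difference in mitochondrial recovery.

My best bet is that the variant reaches the outer membrane and is then extracted and degraded, which would fit the ubiquitin, p97 and proteasome dependent turnover of L341P. Inefficient insertion followed by cytosolic degradation comes next. Mistargeting is also possible, since a 12,000 g supernatant still contains ER and other light membranes. Finally, even a multi-pass protein can detach during the prep, as MARCH5 can, possibly because p97 keeps working after lysis. SDHA wouldn't reveal that.

That may not apply to SLC25A46, so check by homogenizing both lines on ice with and without 10 µM of the p97 inhibitor NMS-873 in the buffer. If it lowers the supernatant share, release after lysis is likely and you should keep it in.

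Next, I'd induce both lines for about four hours with vehicle, a p97 inhibitor (2 to 5 µM CB-5083) or 10 µM MG132, so that you mostly follow protein made during treatment. Fractionate as before, adding an hour at 100,000 g for the supernatant. Extract half of each heavy pellet with 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice and ultracentrifuge again. Treat the other half with 1% Triton, because aggregates also resist carbonate but usually stay insoluble in detergent. Blot equal cell equivalents for FLAG, TOM20, SDHA, calnexin and GAPDH, and compare absolute amounts, using wild type as your benchmark for carbonate resistance.

If p97 inhibition restores integrated variant and reduces the soluble pool, that supports extraction after insertion. If rescued protein stays soluble or aggregates while wild type inserts normally, a targeting or insertion defect becomes likely. Signal in the light membranes or cytosol calls for imaging intact cells against ER and mitochondrial markers. MG132 alone won't decide it, since both main models predict soluble accumulation. Should the result be mixed, compare insertion directly by in vitro import into isolated mitochondria.

For now, write "The variant showed accelerated turnover and reduced steady-state recovery in the mitochondria-enriched fraction."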